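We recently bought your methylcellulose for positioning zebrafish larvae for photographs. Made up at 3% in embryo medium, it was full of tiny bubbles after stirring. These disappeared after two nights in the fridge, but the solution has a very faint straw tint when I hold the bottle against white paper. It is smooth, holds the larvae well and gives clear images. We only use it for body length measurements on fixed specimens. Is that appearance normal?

Yes, that is normal. Methylcellulose at 3% can look colourless to faintly straw coloured, especially through the depth of a bottle. The bubbles were air trapped during stirring, and leaving it in the fridge is the usual way to clear them.

The tint won't affect your length measurements, so carry on using it. Keep it tightly capped in the fridge, and let a small portion reach room temperature before imaging so that the dish doesn't fog.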